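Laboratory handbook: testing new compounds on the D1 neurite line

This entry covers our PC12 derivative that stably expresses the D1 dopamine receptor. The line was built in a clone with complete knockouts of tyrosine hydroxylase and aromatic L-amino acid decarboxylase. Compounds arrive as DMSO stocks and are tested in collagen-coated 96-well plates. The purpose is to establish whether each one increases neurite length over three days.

Ordinary PC12 cells release dopamine and can apparently activate their own introduced D1 receptors. Such lines need an antagonist during growth, followed by washout and reserpine during testing. Our clone lacks both enzymes of dopamine synthesis, so use the standard procedure.

1. Grow and plate the cells in normal medium. There is no self-made dopamine to block, and haloperidol would only introduce a risk of carryover.
2. Add compounds the next day, matching DMSO across wells so that solvent effects cancel. Omit reserpine, because there are no dopamine stores to empty.
3. Include wells with 10 µM SKF81297. A known agonist helps distinguish inactive compounds from unresponsive cells.
4. Image at 72 hours and divide total neurite length by cell count, since wells can differ in cell number.
5. Subtract the DMSO mean from each compound's mean. This removes basal growth and gives the response.
6. Retest active compounds with the D1 antagonist SCH-23390. Loss of the response supports action through the intended receptor.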